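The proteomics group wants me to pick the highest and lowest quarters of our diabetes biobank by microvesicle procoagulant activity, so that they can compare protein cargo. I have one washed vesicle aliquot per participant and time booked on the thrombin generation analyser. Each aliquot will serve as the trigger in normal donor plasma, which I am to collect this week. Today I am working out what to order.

First, I must order inhibitory antibodies against human tissue factor pathway inhibitor (TFPI) and block it in the donor plasma. Half my selection comes from the weakest samples, exactly where TFPI leaves curves late, irreproducible and unfinished. Their uncorrected peaks would read high, and excluding them would discard the very people I need. Leaving out corn trypsin inhibitor and phospholipid is necessary here, but won't solve that.

I'll incubate the thawed pool with antibody for 15 minutes at 37°C, calibrator portion included. My starting concentration is 100 µg/mL, to be adjusted using spare healthy-donor vesicles and blanks.

Next on the order are low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, because background activation could pass for a weak sample. I'll discard the first tube, spin twice at 2,000 g for 15 minutes, pooling between spins, and freeze at −80°C.

The tube evidence is indirect, so no biobank aliquot gets thawed until treated blanks stay flat for 90 minutes and practice curves finish. Then I'll rank by peak thrombin, which tends to separate samples better than curve area.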